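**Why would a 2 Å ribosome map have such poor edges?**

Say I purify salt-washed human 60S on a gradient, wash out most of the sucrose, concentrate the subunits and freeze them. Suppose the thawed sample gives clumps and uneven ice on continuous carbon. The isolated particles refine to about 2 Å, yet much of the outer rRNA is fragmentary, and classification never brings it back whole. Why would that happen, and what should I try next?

Frozen, gradient-purified large subunits can aggregate and lose peripheral rRNA order when they are prepared with little sucrose. It happens even with a carbon film. Your resolution is no reassurance, as it mostly measures the rigid center, and weak density cannot by itself tell you whether something is moving or damaged.

The reason is unsettled. Sucrose may hold particles away from the air–water interface, or it may just protect them in the concentrator or during freezing. Evidence for the benefit is limited to salt-washed HeLa 60S, where retaining it gives less clumping, more even ice and better peripheral order. Because no one knows which stage counts, start again from fresh fractions and keep it in all the way.

1. Make a sixfold dilution of your fractions (500 mM KCl) with 8.56% sucrose in 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂ and 2 mM DTT. You are aiming for **about 12% sucrose**.
2. Concentrate with a 10 kDa spin filter, then snap-freeze.
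3. Thaw and dilute to 200 nM subunits and **1.2% sucrose**. You can use 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
4. Glow-discharge holey grids carrying 2 nm continuous carbon and add 4 µL. After 40 seconds at 4 °C and 85% humidity, blot for 2 seconds and plunge.

You will have enough contrast to go beyond 2 Å, although the L1 stalk and expansion segments will still look weaker than the core.

Put half of the same pool through your old routine. Score aggregation on two grids per condition, then view both maps at about 6 Å with equal particle numbers. A lack of change would not establish that the disorder is biological. If the edges recover, treat the loss as a preparation effect and switch protocols.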